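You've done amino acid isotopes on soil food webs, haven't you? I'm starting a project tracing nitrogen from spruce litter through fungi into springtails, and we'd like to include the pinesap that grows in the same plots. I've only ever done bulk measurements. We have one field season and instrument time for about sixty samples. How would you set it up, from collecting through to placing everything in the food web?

I haven't, being an AI, but I'd use five plots, each supplying litter, spruce roots, a green herb, saprotrophic fungi, ectomycorrhizal fungi (especially Tricholoma), pinesap and four springtail species. That leaves ten samples for an early pilot and repeats. Check whether standards count against your sixty.

Heat-extract springtails live, pooling roughly 1 to 2 mg dry per species, often hundreds of animals. Collect young pinesap shoots and adjacent herbs in summer and mushrooms in autumn. Freeze-dry, run bulk isotopes first, and have the facility hydrolyse and derivatise everything identically.

Calculate fungal and springtail positions as 1 + (Glu − Phe − β)/7.6, where β is your litter's Glu minus Phe δ15N. Pinesap's Phe will probably sit well above its fungus's, making it look like a producer in this equation. Place it by comparing its bulk, Glu and Phe values separately with the herb and Tricholoma. Enrichment in all three over the herb, and mainly Phe over Tricholoma, supports fungal organic nitrogen uptake.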